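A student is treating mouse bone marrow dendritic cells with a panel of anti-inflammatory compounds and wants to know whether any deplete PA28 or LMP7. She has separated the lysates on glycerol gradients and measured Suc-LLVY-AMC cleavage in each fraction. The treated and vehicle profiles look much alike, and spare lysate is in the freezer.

**1. How does the fluorescence arise?**

Several proteasome forms release AMC, and their contributions add up. Standard β5 can replace LMP7 and cut the same peptide. Particles that lose PA28 may stay active through a 19S cap, although that explanation is untested.

**2. Do matching profiles show that both proteins are still present?**

They do not. In macrophages, gradient activity can remain almost intact without PA28α/β, though the evidence is thin. For LMP7 loss, laboratories disagree on whether cleavage falls, holds or rises, and nobody knows why. Dendritic cells and partial depletion may behave differently again.

**3. What should she do next?**

She should blot equal amounts of every spare lysate for both PA28β and LMP7, and score depletion from the bands, remembering that PA28β may miss selective PA28α loss. She should also put wild-type, PA28-knockout and LMP7-knockout dendritic cells through her own procedure. Their separation, relative to replicate scatter, will tell her whether any activity cutoff is useful and in which direction it should point.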